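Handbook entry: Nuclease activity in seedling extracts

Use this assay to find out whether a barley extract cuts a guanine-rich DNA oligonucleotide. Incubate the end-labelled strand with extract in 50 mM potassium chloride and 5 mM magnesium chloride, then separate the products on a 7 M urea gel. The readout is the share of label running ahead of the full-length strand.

The usual routine of adding urea buffer, heating and cooling can mimic cutting. Salt lets some intact guanine-rich strands fold, presumably into quadruplexes, and run fast despite the urea.

1. Add EDTA, ethanol-precipitate, and dissolve in salt-free 7 M urea buffer, because cations drive the folding.
2. Heat at 90 °C for five minutes and load immediately, because folding resumes within minutes of cooling.
3. Label the two ends differently, because only cutting separates the labels.

Record nuclease activity only when you find both fragments.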